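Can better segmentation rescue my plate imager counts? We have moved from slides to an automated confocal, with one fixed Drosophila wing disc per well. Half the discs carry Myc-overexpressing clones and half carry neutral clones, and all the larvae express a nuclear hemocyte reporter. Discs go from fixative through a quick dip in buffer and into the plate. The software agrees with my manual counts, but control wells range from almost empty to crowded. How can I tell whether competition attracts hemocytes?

Best answer: Your software is accurately counting a mixture. Hemocytes stick loosely to any disc in very variable numbers, while recruited ones appear to grip harder. A quick dip leaves both, so you need to titrate your washes to select the second kind.

Fix for 30 minutes in 4% paraformaldehyde at room temperature. Before plating, wash in tubes of PBS with 0.1% Tween-20, rotating gently for 10 minutes each time. Standing in a well may not dislodge anything. Image neutral discs and a known recruiting genotype after each of zero to five washes, and plot cells per disc against wash number. Pick the point where controls are low and consistent but the positive group retains cells, probably three or four washes. Controls should lose more, because that unequal retention is your signal. Avoid forceful plate washer jets, since rough handling can strip both groups.

Apply the chosen protocol to fresh samples and report wash-resistant hemocytes per disc, with wash number, duration and agitation. Results differ between labs, so confirm the separation on your own curve before filling plates.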